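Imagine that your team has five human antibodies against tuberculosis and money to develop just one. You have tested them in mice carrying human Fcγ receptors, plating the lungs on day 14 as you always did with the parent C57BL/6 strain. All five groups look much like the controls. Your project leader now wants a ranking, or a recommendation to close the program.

Before you rank anything, look at the controls. These mice can carry fewer bacteria than wild-type mice at two weeks, catching up around four. If your controls were near the detection limit, good and poor antibodies could look alike. Rerun the comparison with a day 21 harvest, dosing the day before infection and again on day 10. You will still finish before anti-human antibodies rise, at four to five weeks. The evidence for that date is thin, so confirm that your new controls leave room for a drop, and then choose your candidate.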